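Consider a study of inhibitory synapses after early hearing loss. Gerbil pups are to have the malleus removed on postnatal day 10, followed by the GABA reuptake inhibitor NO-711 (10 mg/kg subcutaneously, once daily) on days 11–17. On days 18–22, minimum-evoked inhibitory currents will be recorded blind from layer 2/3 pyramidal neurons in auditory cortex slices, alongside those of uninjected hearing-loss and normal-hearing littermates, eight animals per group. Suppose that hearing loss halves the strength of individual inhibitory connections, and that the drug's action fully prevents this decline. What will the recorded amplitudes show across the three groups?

Your treated pups differ from the other groups in receiving a week of handling and injections as well as the drug, so it is worth asking whether that could move the amplitudes. Early stress can influence inhibitory development. To alter the overall pattern, however, it would have to rival a twofold change in connection strength. A brief daily subcutaneous injection is mild compared with prolonged maternal separation, and an effect that large in auditory cortex is unlikely. A vehicle group would help attribute the rescue in a real experiment, but its absence gives little reason to change the prediction under your assumption.

Another possibility is that NO-711 remains at recording and alters the currents directly. The last dose comes roughly one to five days earlier, and this reversible inhibitor will be further washed out during slice recovery and perfusion. Moreover, blocking uptake mainly prolongs responses when many synapses release GABA together. The peak from a single connection depends chiefly on release and postsynaptic receptors, so residual traces should have little effect.

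Minimal stimulation can also miss the weakest connections, which would raise the apparent mean in the untreated hearing-loss group. That would require many of the halved responses to fall into the noise. With good voltage-clamp recordings and an adequate chloride driving force, it might narrow the gap slightly, but it should not erase it. Otherwise, the method is well matched to your question, because it approximates the strength of one input regardless of how many inputs the cell receives.

You should therefore see amplitudes in untreated hearing-loss animals at about half those of their normal-hearing littermates, and amplitudes in NO-711-treated animals close to normal. Taking normal hearing as 100%, expect roughly 50% with hearing loss alone and 100% with hearing loss plus the drug.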